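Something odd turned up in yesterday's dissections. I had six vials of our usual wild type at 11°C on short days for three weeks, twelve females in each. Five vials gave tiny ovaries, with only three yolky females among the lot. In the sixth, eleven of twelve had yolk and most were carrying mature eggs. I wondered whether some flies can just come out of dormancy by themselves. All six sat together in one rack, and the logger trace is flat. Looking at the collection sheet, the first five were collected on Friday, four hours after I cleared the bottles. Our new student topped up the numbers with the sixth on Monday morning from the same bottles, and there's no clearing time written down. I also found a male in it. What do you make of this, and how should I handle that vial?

The sixth vial almost certainly held females that were already mature when they went into the cold. If the bottles were last emptied on Friday, Monday's flies could have been nearly three days old, which is plenty of time to mate and make eggs. Mature eggs can then be retained for weeks at 11°C. The male fits with a collection of mixed ages, and suggests that they may have mated, although he could simply be a sorting slip.

Some flies do leave dormancy spontaneously, but I'd expect them to be scattered across vials, like your three in sixty. Eleven of twelve in the one vial collected differently points to the collection, and the shared rack and flat trace make temperature unlikely. Your other five vials, at 95% dormant, look fine.

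Here is how I'd handle it:

- Exclude the whole vial from the main estimate because age and virginity weren't controlled. Keep its data, report the exclusion, and apply the same rule to any other vial with no clearing time, whatever its result.
- Ask the student whether and when the bottles were cleared, and whether that collection went into other experiments. It's an easy step to miss when you're new.
- If you still have the vial, put it at 25°C for a few days. Larvae would confirm mating, although their absence proves little after so long in the cold.
- For future runs, make clearing time, collection time and time into the cold required entries on the sheet, and check for males before chilling. Show the student the pale body and dark meconium spot that mark a freshly eclosed fly.

You don't need to repeat the experiment. If the student is sure that the bottles were cleared that morning, a few adults may have been left behind, so compare four-hour virgins with two to three day old females in your next run. I'd only pursue spontaneous exit if properly timed vials start doing the same thing.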